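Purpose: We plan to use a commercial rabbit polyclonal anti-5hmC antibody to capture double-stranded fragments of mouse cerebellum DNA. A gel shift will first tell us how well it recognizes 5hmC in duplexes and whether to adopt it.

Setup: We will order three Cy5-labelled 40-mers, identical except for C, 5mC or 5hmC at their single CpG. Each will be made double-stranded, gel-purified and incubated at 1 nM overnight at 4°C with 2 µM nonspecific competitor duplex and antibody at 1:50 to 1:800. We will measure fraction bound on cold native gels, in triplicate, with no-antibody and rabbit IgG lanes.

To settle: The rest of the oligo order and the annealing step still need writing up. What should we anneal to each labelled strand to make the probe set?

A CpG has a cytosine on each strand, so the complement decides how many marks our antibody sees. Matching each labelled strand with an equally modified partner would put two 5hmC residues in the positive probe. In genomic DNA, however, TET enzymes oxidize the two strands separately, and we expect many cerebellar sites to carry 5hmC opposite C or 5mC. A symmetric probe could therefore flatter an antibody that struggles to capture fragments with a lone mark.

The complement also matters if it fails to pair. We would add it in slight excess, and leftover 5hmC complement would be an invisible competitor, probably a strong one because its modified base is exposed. Gel purification should remove it, along with any unpaired labelled strand, so that need not decide our order.

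Can we assume, though, that a lone 5hmC looks the same opposite C as opposite 5mC? The two cytosines present their substituents close together in the major groove, well within the area an antibody covers. A methyl on the other strand could obstruct binding or add a useful contact, even if 5mC alone is not recognized. We cannot tell which, so any single pairing risks making us adopt or reject the antibody on a probe that represents only some cerebellar sites.

We will order three unlabelled, full length complements carrying C, 5mC or 5hmC and anneal each separately to the labelled 5hmC strand. C opposite C and 5mC opposite 5mC will be the negative controls. All five duplexes will be cooled slowly from 95°C and gel purified. Comparing 5hmC opposite C with 5hmC opposite 5mC across the titration will show whether the partner matters when the amount of 5hmC is the same.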